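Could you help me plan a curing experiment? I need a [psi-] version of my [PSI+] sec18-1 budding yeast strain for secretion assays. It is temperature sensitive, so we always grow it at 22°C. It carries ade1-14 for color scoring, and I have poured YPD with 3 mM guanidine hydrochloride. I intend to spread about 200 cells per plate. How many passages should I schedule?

The usual few passages on 3 mM assume growth at 30°C. At 22°C, that dose can prevent even wild-type colonies, particularly from sparse cells, and curing requires division.

First plate your strain and wild type on 0, 0.5, 1, 2 and 3 mM at 22°C, using your intended 200 cells, since streaks can mislead. Passage on the highest dose that reliably gives isolated colonies. No effective, tolerated dose is established at this temperature, so let curing determine the passage number: after each round, score red colonies on drug-free plates against an untreated control.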